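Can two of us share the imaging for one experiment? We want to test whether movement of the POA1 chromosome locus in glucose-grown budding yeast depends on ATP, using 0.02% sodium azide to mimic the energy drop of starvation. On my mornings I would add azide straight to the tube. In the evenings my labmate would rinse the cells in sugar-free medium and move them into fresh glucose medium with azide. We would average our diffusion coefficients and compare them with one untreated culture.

Settle on a single way of delivering the azide before either of you starts. In glucose-grown budding yeast, direct addition slows POA1 about twice as much as the same dose after a sugar-free wash, so your average would depend on who collected more tracks.

Since you want starvation's ATP drop, which is roughly 70%, you should both wash:

1. Spin down log-phase cells and take them up in 1 mL of sugar-free medium.
2. Do four further washes, the first two with 2-minute spins at 6000 rpm and the last two with 1-minute spins.
3. Dilute into 2% glucose medium containing 0.02% azide, at about pH 5.8.
4. In every session, take a control through the same washes into azide-free medium, matching density and pH. An unwashed culture would mix the effects of handling with those of azide.
5. Wait 30 minutes, then record a frame every 0.5 seconds for one minute.
6. Calculate slowing as 1 − K(treated)/K(control), where K is the effective diffusion coefficient.

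Put all those details in your methods. Expect only about half the slowing that starvation produces.

If you ever need to compare with direct-addition data, split one culture between the two procedures, each with its own azide-free control. Treat them as interchangeable only if the slowing agrees.

The asker follows up: "If we both wash, is that guaranteed to tell us whether ATP moves the locus?"

No. It removes the delivery mismatch and gives a starvation-sized ATP drop in this system, but it also lowers internal pH by about one unit. Acidification or shrinkage can slow motion with little ATP loss, so the cause of your slowing would remain open. Use the wash in both shifts, and measure ATP by luciferase assay, internal pH with a calibrated pHluorin sensor, and cell volume before you attribute the effect.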